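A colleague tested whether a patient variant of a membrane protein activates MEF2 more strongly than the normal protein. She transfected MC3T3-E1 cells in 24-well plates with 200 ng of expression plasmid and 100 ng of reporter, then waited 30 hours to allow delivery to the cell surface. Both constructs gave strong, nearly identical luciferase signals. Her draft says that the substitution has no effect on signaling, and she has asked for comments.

The conclusion is premature. With this much expression time, both proteins may have driven the response as high as it can go. A variant about three times as active could then tie with the normal protein.

The most useful change is to lyse about 9 hours after adding the mix, using 100 ng each of effector and reporter. The need for trafficking and downstream signaling does not by itself justify a longer wait. If there are spare cells, she should also test doubling effector doses from about 6 ng at 24 hours, keeping reporter fixed and topping up with neutral DNA. Merely halving her present dose may change nothing.

At each time and dose, she should express both signals relative to the neutral control and divide the patient variant's induction by the normal protein's. The informative conditions are those where both are clearly induced but can still rise, and where a matching immunoblot shows equal protein.

Nine hours is not an established optimum, so she should shift somewhat later if the signals barely clear background. Until then, the draft should call relative activity undetermined.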